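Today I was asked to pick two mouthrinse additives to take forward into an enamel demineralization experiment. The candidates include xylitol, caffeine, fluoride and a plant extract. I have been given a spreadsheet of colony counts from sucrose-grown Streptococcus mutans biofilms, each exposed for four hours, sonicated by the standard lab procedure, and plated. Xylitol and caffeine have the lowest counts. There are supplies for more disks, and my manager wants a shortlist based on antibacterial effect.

The natural first move is to rank by log reduction and take the top two. But that assumes every biofilm broke up equally. Caffeine and xylitol can make these films resist sonication within hours, apparently through a lectin that grips the matrix. If the average colony arose from ten times as many living cells, I would see a full log of false killing. This counting bias is inferred, so I need to look.

I will regrow films with each additive and vehicle, then try 4, 8, 12 and 16 ten-second bursts, keeping them ice-cold. In at least three transmitted-light fields apiece, I will score area in objects larger than pairs over total cell area, remembering that this undercounts thick lumps. Fluoride can trigger clumping too, and the extract is unknown, so neither gets skipped.

The slowest condition to disperse sets the routine for all, at the shortest duration that works. I will confirm uniformly low aggregation and no loss of control viability, then repeat the plating. The shortlist will come from those new counts.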